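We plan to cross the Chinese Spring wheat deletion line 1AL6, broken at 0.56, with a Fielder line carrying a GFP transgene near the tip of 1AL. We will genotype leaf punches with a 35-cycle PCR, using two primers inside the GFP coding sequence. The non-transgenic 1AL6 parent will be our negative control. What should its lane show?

The usual worry in wheat is amplification of related copies on 1B and 1D, but your primers target a jellyfish-derived gene with no such copies.

You are also treating an old stock as empty for something, and such stocks can hold more than their descriptions admit. Indeed, 1AL6 retains some native markers from the distal 0.61–1.00 bin, so its bands can wrongly suggest proximal positions. That is why mapping on this arm should rely on 1AL3 and 1AL1.

However, a line can retain only what its ancestors had. Your transgene was inserted into Fielder and was never part of the Chinese Spring chromosome, so no leftover piece of that chromosome can supply it. Expect no GFP band from 1AL6 and a clear one from the transgenic parent. Use the control as planned, and score offspring with the band as carriers.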